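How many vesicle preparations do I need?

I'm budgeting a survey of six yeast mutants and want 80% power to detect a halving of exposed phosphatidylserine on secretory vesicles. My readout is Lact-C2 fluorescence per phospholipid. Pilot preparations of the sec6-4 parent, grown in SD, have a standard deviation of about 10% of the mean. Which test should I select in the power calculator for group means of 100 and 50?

Best answer: Fix those means first. Halving exposure won't halve fluorescence, because even vesicles devoid of phosphatidylserine give a signal. In SD, that floor may be roughly two-thirds of the parent's reading, putting your target near 83 and requiring many more preparations.

Evidence for that figure is limited, so repeat your pilot with probe-expressing sec6-4 cho1Δ, which lacks the lipid. Grow both strains in SD with 1 mm ethanolamine (that is, one millimolar). Set your target midway between their readings, and allow for variability in both. Analyse the eventual survey as (mutant − cho1Δ) / (parent − cho1Δ).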